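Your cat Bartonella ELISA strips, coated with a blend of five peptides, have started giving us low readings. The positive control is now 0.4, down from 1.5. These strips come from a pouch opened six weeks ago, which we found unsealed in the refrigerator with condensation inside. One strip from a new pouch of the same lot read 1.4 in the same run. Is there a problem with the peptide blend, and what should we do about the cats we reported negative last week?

The peptide blend is very unlikely to be at fault. A fresh strip from the same lot read 1.4 in the same run, which shows that the lot, control and other reagents are working, and points to moisture damage in the unsealed pouch. Please stop using those strips, as drying them won't reliably restore them.

Treat last week's negatives from that pouch as unconfirmed and retest them. With the control down to about a quarter of its usual signal, a positive cat could easily have fallen below the cutoff. Tell the submitting veterinarians now, giving priority to sick cats, prospective blood donors and cats living with immunocompromised people. Don't rescale the old readings, because damage can vary between wells and among the five peptides.

Use the new pouch with a full set of controls. Retained serum is generally suitable if frozen, or refrigerated for about a week; otherwise, request another sample. Issue amended reports for any changes. Even a valid negative doesn't exclude Bartonella infection, so PCR, with or without culture, is worthwhile for donors or where clinical suspicion is strong.

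Please also review the positive control values for all six weeks. Any run that failed its acceptance limits needs repeating in full, and negatives should be retested back to the last run before the decline began. If there is no clear starting point, retest all negative and equivocal samples from that pouch. Positives from runs with acceptable controls are likely to stand.

To prevent a recurrence, let pouches reach room temperature for about 30 minutes before opening, reseal them promptly with the desiccant, and write the opening date on each. If the new strips also start to drop despite dry storage, send us the lot number and control readings so that we can investigate.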